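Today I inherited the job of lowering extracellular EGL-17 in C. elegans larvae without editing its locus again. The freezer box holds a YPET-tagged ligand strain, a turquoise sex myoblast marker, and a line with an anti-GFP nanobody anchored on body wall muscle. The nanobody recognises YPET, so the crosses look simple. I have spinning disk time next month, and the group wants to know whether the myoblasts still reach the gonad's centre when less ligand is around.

A quick cross could have me declaring dispersal unnecessary without having removed any ligand. This nanobody trap works for Wnt but can miss EGL-17::YPET, compatible tag notwithstanding.

I will therefore express the receptor EGL-15(5A) from the myo-3 promoter, avoiding 5B, which serves LET-756. My first images must show YPET on nearby muscle only when the receptor is there. Next I will compare ligand inside properly placed myoblasts with same-stage controls, keeping source distance comparable. I expect roughly half the cells to arrive normally anyway, so position alone cannot tell me whether depletion worked.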